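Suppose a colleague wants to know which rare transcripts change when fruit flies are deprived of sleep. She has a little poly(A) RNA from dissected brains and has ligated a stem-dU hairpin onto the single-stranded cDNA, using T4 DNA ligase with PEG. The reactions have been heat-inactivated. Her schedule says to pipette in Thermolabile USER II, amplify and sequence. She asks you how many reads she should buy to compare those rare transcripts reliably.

Her answer depends first on how many molecules become amplifiable. In that heated mixture, the enzyme opens only about a tenth of the ligated hairpins, however well it cuts adapter alone. Rare transcripts drop out, and deeper sequencing mostly buys duplicates. So tell her to column-purify first, using silica that holds short single strands, then digest in fresh CutSmart for 15 minutes at 37°C and purify again. Each column costs around a tenth, perhaps more with trace input, but she gains severalfold in template. She can then choose her depth from that library's complexity.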